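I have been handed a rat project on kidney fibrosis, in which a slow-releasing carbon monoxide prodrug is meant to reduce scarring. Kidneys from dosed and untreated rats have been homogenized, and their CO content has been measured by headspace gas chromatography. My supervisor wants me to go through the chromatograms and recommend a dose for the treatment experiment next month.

These are whole-kidney homogenates, so every peak includes the CO that the rat made itself, probably bound largely to hemoproteins. Injury can also induce heme oxygenase and shift that background. A protective dose might barely change the total, so I cannot choose one from these peaks.

I will propose a pilot in fibrotic rats, with each tolerated dose beside an equivalent amount of CO-depleted product. Beforehand, I will name collagen area, scored blind, as the endpoint and specify a worthwhile reduction. I will recommend the lowest tolerated dose that reaches it, with a 95% interval for prodrug minus control wholly below zero. Any schedules will run side by side at the same weekly total. Weight, condition and carboxyhemoglobin will serve as safety checks.

I am extrapolating from limited mouse evidence, so I need our own baseline and SD from the untreated kidneys. Then 16×(SD/difference)² estimates the rats per group needed to detect a given rise. A rise of half an SD needs about 64. Kidney CO stays descriptive unless it proves to track protection.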